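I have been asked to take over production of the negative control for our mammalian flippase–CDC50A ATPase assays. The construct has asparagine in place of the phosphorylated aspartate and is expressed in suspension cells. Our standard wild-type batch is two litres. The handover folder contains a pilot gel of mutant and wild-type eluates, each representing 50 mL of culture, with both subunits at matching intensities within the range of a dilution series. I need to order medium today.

Is there any reason to order more than usual? There would be if this substitution reduced expression. That happens with yeast Drs2p–Cdc50p, where D560N leaves both subunits scarce and the dephosphorylation mutant E342Q makes the better control. A scarce mutant is also hard to interpret, since concentrating it concentrates contaminating ATPases too.

What matters, then, is our yield per litre. The pilot lanes represent equal culture volumes, so a shortage would have been visible. Had they been adjusted to equal amounts of flippase, I could have concluded nothing about yield. Both subunits match wild type, and the dilution series tells me the signal is not saturated. The mutant-to-wild-type yield ratio is about one, and two litres divided by one is still two litres.

I will keep the aspartate mutant and order medium for a standard batch. I see no need for another construct. After the usual purification, I will assay it alongside wild type, with and without activating lipid, expecting a similar background and no lipid response.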